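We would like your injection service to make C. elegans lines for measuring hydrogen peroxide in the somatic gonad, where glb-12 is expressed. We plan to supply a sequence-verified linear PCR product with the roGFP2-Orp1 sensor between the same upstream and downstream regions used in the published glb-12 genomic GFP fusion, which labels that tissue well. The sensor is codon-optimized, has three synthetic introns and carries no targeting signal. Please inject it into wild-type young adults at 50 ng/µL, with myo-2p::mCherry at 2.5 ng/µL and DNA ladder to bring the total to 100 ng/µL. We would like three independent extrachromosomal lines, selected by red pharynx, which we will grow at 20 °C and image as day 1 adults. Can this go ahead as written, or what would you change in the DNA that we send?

I'll start with the mix. The myo-2 marker is dilute enough that toxicity is unlikely, and its fluorescence is well away from the gonad. Linear DNA forms arrays readily, and the ladder supplies bulk. Array silencing would worry me in the germline, but much less in somatic gonad, while mosaic loss is manageable with three lines. An untargeted sensor should report cytosolic peroxide, which seems to be your aim.

Next I ask what replacing the gene with the sensor removes. The fusion that labels your tissue is genomic, so it contains the glb-12 exons and native introns as well as the flanks. Its pattern doesn't show that the flanks alone are sufficient. Worm introns often carry tissue-specific enhancers or alternative promoters, and synthetic introns boost expression without replacing that information. I can't tell whether glb-12 depends on such an element, but nothing you describe excludes it, and three red-pharynx lines could all have dark gonads.

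Could I simply restore the gene and attach the sensor? A direct fusion would impose GLB-12's membrane localization, which an SL2 trans-splicing linker avoids. But GLB-12 generates superoxide, so extra active copies could raise the very peroxide you want to measure. I would therefore keep its DNA while disabling its product.

So I would change the construct before injection. Send the complete genomic region used in the working fusion, with all native introns and a point substitution of the proximal heme-binding histidine, followed after its stop codon by an SL2 linker, your sensor and the same downstream region. The concentrations, selection and growth conditions can stay.

I think this is likely to label the somatic gonad, though I am unsure whether the original would fail. As precautions, I would confirm gonadal sensor fluorescence in the first transmitting animals, and compare brood size and gonad morphology with non-array siblings, since excess inactive globin could interfere with the native protein.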